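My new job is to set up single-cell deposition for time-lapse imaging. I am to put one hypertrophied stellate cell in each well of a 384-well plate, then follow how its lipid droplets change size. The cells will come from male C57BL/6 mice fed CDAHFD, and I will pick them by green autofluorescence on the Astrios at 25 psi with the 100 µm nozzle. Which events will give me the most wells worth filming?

Most people would pick the highest side scatter, expecting more droplets. But those events mostly arrive opaque, with no separate droplets to film, perhaps because they are damaged. Only about one in four is intact, versus one in two at medium scatter, and both kinds glow green. Depositing them singly won't change what the gate selects. I'll first sort a small pool from each band and inspect it under phase contrast. If medium scatter clearly gives more intact cells, I'll fill the plates from there. If not, I'll use the entire bright population.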